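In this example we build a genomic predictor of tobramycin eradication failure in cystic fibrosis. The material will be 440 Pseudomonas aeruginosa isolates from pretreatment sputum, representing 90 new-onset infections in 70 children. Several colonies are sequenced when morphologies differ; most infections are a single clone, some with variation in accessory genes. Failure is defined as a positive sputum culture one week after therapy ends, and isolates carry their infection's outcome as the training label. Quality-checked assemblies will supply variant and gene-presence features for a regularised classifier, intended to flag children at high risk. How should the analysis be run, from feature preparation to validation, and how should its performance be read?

I first count the independent information. There are 440 genomes, but only 90 outcomes from 70 children. Splitting isolates randomly would put near-identical genomes in training and testing, so each child's infections must stay together.

Next I wonder about the inherited labels. One surviving strain could cause failure while its cleared neighbours are also labelled failures. To undermine the analysis, mixtures of strains with different fates would need to be common. Here most infections are a single clone, so accessory variation should add limited noise, tending to weaken associations. The label also remains correct for the infection, which is what I want to predict.

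Lineage is my other concern, because a shared clone could predict failure without carrying any causal feature. I would check for strains shared between children and add a validation that holds out whole lineages.

For the analysis, I would call variants and gene presence consistently, then combine each infection's isolates into one profile, recording whether any carries each feature. Keeping isolates separate also works if each infection receives equal total weight and predictions are combined by a prespecified rule. I would remove very rare features, collapse redundant ones and fit an elastic-net logistic model. All filtering and tuning would happen within repeated, nested cross-validation grouped by child.

I would report infection-level AUC, calibration, sensitivity, specificity and predictive values at a threshold chosen in training, with intervals from resampling children. The comparator would be a simple model using clinical variables and tobramycin susceptibility. AUC uncertainty will be roughly ±0.1 or more, depending on the number of failures. Performance clearly above that baseline would support predicting culture positivity one week after therapy in similar children, with external validation needed before clinical use and selected genes treated as candidate markers.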